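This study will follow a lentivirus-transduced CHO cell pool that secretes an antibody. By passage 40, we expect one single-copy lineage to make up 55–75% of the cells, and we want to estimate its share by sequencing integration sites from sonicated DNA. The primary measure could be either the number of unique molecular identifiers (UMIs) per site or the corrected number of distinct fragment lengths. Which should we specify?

The expected share lies in the range where fragment-length counting can fall well short. In HL60 cells, a three-quarters clone can read as about half despite maximum-likelihood correction, probably because distinct lengths run out. UMIs come much closer there, though up to about ten percentage points low. Performance in CHO cells will be checked directly.

**Primary measure.** We will divide the site's UMI count by the total across sites. Raw reads will be the fallback, since uneven PCR can bias them.

**Calibration.** A single-copy CHO clone will be mixed into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng, and counted all three ways.

**Site recovery.** A 95% BLAT identity cutoff in adapted INSPIIRED can nearly erase a dominant HL60 site. We will therefore compare 95%, 80% and no cutoff, inspect sites that jump, and cross-check with BWA-based IS-Seq. Any lost site will trigger adoption of that entire package, including its libraries.

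UMIs will remain the primary measure unless the mixtures favour another count.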